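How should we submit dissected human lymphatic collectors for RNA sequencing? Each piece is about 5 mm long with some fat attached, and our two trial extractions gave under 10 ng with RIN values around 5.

I would submit extracted, DNase-treated RNA for a low-input, random-primed total RNA library with ribosomal depletion, such as Takara's SMARTer Stranded Total RNA-Seq pico input kit. A few nanograms at RIN 5 is usually workable this way, whereas poly(A) selection would give a strong 3′ bias.

Low yield is normal for such small vessels, but you can probably improve both yield and quality:

- Shorten the time before preservation, the likeliest source of degradation. Collect into ice-cold saline in theatre and aim to trim and snap-freeze within 30 minutes. If that is impossible, collect into RNAlater overnight at 4°C, although it makes trimming harder.
- Remove as much fat as you can under the microscope, because adipocyte RNA will distort the profile. Save some to sequence as a contamination reference.
- Pulverise the vessel frozen, then bead-mill it in 0.5 to 1 mL of QIAzol or TRIzol, as the collagenous wall resists lysis. Spin at 12,000 g for 10 minutes at 4°C and leave any fat layer behind before adding chloroform.
- Clean up on a micro column, such as RNeasy Micro, with on-column DNase. Elute in 14 µL into a low-binding tube and set aside 2 µL for quality checks.

Ask the facility for a Bioanalyzer Pico trace and DV200, the percentage of RNA longer than 200 nucleotides, since RIN is unreliable at low concentrations. Above 50% is encouraging, 30 to 50% is often usable, and below 30% is risky. Ship on dry ice, ideally 5 to 10 ng per sample, and request 30 to 40 million read pairs with unique molecular identifiers. Balance your groups across extraction and library batches.

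If yields remain too low, pool two or three pieces from the same donor. For badly degraded samples, an exome capture library is the fallback. Before committing precious tissue, have the facility sequence your two trial extracts, as they may already be good enough.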